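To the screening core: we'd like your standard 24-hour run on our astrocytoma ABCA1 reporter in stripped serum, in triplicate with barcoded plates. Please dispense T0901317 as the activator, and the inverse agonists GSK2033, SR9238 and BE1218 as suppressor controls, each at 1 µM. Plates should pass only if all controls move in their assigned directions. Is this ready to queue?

Thanks for the request. Your pass rule takes each control's direction from its published category. Ligands of one category, even one chemical series, can have opposite effects on a gene, probably through different coregulator preferences.

Here that would probably make us reject sound plates. BE1218 partially activates this reporter, whereas its fellow biphenyl sulfones GSK2033 and SR9238 lower it.

As the literature on BE1218 is divided, we suggest a qualifying plate first. We'll titrate each ligand up to 1 µM in your cells and medium, scaling vehicle to zero and the T0901317 maximum to 100. Only compounds reliably below zero at the working dose will count as suppressor controls. We can add an LXRβ SRC1 recruitment assay as supporting evidence. Meanwhile, please relist BE1218 as a provisional intermediate inducer, and take it out of the pass rule.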